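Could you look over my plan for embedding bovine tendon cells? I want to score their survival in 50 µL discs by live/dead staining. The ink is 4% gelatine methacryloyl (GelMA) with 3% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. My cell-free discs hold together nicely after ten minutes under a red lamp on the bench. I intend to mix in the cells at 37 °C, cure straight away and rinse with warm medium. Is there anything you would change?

Yes. Cure and wash at about 4 °C, and warm the cells only once the DMA has been washed out. Your discs hold together while most of that monomer may still be free, and it is far more toxic to warm cells, probably because they take it up faster. However quickly you work, a warm rinse heats them while it still surrounds them.

1. Lower DMA to 2% or less. Put the lamp in a 4 °C enclosure, and chill the moulds and wash medium.
2. Harvest cells just before each batch, since hours of waiting harm them even on ice.
3. Dissolve the GelMA warm without cells. Use spare ink to learn how far you can cool it and still pipette, then add cells at that temperature and cast promptly.
4. Cure at 4 °C, starting with ten minutes at 625 nm and about 44 mW/cm². Cold slows the reaction and also sets gelatine physically, so confirm that a blank disc survives an hour at 37 °C.
5. Wash each disc once or twice for ten minutes in about 3 mL of medium, still at 4 °C.
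6. Replace the medium, and then incubate at 37 °C.
7. Stain on days 0, 1 and 7, and look for spreading. The first stain misses delayed death, while a moderate dip the next day can be followed by recovery.

Chilling before curing stiffens some GelMA recipes, so give every batch the same chilling time and measure stiffness when you switch.

The evidence for protection is limited to one fibroblast line and one chemistry, and the cold wash has not been tested separately. Check first that your tendon cells tolerate the cold period without DMA. Then run room-temperature discs alongside the cold ones, measuring their stiffness too.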